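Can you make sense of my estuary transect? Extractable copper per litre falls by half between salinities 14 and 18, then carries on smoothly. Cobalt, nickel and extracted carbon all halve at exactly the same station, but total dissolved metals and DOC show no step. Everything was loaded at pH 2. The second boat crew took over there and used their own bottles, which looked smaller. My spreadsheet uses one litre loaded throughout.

The second crew almost certainly used 500 mL bottles. Dividing by one litre would halve everything measured in the extracts, while total dissolved metals and DOC would be unaffected because they are measured directly on the water.

Ask the crew or find one of their bottles, then correct the spreadsheet:

- If loaded volumes or bottle weights were recorded, use those for each station. Divide sample mass by density, about 1.01 to 1.025 kg/L over that stretch.
- If you only have the bottles, fill one to the crew's usual level and empty it into a measuring cylinder. Subtract any subsamples taken before loading.
- If neither survives, provisionally double the affected values and flag the volume as inferred. Metal to carbon ratios in the extracts remain usable because the volume cancels.

Subtract the procedural blank as a mass before dividing by the corrected volume, then replot against salinity. The step should disappear.

If they really did load a litre, check whether their extracts were made up to twice the volume or split before analysis, since either would give the same pattern. On the next trip, weigh each bottle before and after loading, and give loaded volume its own spreadsheet column.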